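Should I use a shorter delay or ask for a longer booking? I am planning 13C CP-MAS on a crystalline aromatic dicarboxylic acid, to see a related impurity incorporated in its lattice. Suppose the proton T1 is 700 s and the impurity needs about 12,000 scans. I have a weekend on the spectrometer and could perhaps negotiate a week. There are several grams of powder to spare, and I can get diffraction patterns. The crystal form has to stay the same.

Neither option is enough. Sensitivity per hour is best at a delay of about 1.3 times T1, so your scans would take roughly four months. Pulsing much faster saturates the protons and costs more than the extra scans recover.

I would try shortening T1 by dry ball-milling with copper(II) chloride, which needs no solvent or co-crystallization. In the aromatic amide solid solution benzamide:nicotinamide, this can cut T1 about a thousandfold with no change detectable by powder diffraction. The evidence is thin and concerns a form that grinding itself favours. Your acid may respond less, and even a stable polymorph can convert in a mill, so test it as follows.

1. Keep some powder untreated, and record its diffraction pattern and a spectrum of the strong host peaks.
2. Add 1.6 mol% anhydrous CuCl2 to a spare portion, about 2.2 mg per millimole of acid. Mill it dry at 30 Hz for 30 minutes. This portion will remain contaminated with copper.
3. Mill another portion identically without copper. Paramagnetic relaxation spread by spin diffusion is a likely explanation for the effect, but milling alone may do much of the work.
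4. Measure both proton T1 values, including delays out to about an hour to expose any fraction that is still slow.
5. Compare both powder patterns, host linewidths and signal strengths with the untreated material. Any cost in broadening or lost signal is not established, and a matching pattern can hide a little amorphous material.

If the pattern changes or milling creates new NMR peaks, mill more gently or return to untreated powder. If both portions remain slow, try another loading or dopant, or accept long delays. If milling alone is enough, leave out the copper. If only the doped portion is fast, and it keeps its structure and resolution, run it over your weekend at 1.3 times its new T1.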